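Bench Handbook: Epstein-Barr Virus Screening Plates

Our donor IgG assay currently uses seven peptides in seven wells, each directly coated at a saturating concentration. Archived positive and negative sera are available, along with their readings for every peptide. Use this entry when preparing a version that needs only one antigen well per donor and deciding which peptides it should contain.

1. **Select only strong, widely recognized peptides.** Shared wells typically read below a donor's best single well despite surplus antigen, probably because fewer antibodies bind with both arms. Strong responses usually survive, but moderate ones may disappear, so archived coverage cannot simply be added up.
2. **Coat N peptides at the usual molar total divided by N each.** Draw on several proteins to broaden recognition.
3. **Run the blend beside its components with identical sera, conjugate and substrate.** Even pairs succeed in some labs and fail in others. Include weak and single-peptide reactors, which are easily lost.
4. **Subtract each serum's no-peptide reading and set a new cutoff from negatives.** Blending can raise the threshold.
5. **Record retention as blend signal divided by best component signal.** Estimate it separately for weak reactors. Donors whose best signal is under the new cutoff divided by typical retention may be missed.
6. **Add moderate peptides only when gains exceed losses at equal specificity.** Each dilutes the strong ones.
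7. **Verify on independent sera against all seven wells and the best peptide.** Selection sera flatter performance. Keep separate wells if the loss is unacceptable.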